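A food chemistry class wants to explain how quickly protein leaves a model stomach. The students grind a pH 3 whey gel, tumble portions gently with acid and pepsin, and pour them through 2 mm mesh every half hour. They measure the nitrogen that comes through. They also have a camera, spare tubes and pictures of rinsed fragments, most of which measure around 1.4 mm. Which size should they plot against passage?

Retention depends on the size of the travelling unit. This gel is tacky, and tumbling may not separate adhering pieces. Four joined fragments cover roughly four times the area of one, doubling the equivalent diameter, 2√(area/π), from 1.4 to 2.8 mm. The mesh can hold that cluster, although rinsing would reveal only passable pieces. So photograph a spare tube at each time, gently poured out in its own liquid. Outline whatever moves together as one object, and plot the area fraction above 2 mm. Disperse afterwards to check this still unvalidated measurement against fragment size.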